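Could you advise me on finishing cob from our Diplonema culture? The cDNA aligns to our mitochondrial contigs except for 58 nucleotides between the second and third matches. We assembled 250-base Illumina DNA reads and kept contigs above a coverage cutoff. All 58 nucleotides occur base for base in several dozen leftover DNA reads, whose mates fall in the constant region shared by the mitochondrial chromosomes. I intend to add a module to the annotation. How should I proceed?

Assemble those leftover reads with their mates and annotate the additional module on the resulting contig.

An apparent extra module is suspect when the transcript stretch has no ordinary genomic match. In diplonemids, clustered A-to-I and C-to-U editing can disguise the end of a neighbouring module and create just such a gap. Your stretch, however, is present unchanged in DNA over its whole length. There are no substitutions for editing to explain, and an exact match of 58 bases is far beyond chance, so your reading is sound.

Expect the local assembly to become ambiguous where it enters the shared constant region. You only need the module and its unique surroundings for this annotation. Check the discarded contigs too, since the coverage cutoff may have removed this chromosome.

Add the recovered sequence to the reference and remap the DNA reads to check its consensus. Then realign the cDNA with your usual settings, mark both junctions, and renumber the downstream modules. The module count for cob rises by one.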